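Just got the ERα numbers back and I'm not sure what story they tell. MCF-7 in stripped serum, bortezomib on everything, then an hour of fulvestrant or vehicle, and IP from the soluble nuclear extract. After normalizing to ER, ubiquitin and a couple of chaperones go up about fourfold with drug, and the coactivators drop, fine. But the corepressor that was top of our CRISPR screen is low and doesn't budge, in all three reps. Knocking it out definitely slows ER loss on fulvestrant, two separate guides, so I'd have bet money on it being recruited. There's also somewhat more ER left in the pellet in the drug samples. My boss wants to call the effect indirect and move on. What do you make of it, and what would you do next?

It's too early to call it indirect. Fulvestrant drives ER into a poorly soluble nuclear fraction, so the corepressor-bound pool may be in the pellet you left behind. It could also bind briefly and fall off during the IP. The knockout shows that it matters for turnover, though not how.

I'd ask your boss for one more round:

- Blot equal proportions of extract and SDS-solubilized pellet for both proteins. If they shift together with drug, re-extract with Benzonase and 300 to 400 mM NaCl, then dilute to 150 mM for the IP.
- Either way, crosslink cells with 1% formaldehyde for 10 minutes, quench with glycine, sonicate the nuclei and IP ER, as in RIME. This can catch both insoluble and fleeting complexes. Compare vehicle with 15 and 60 minutes of drug, include IgG, and read it by blot.
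- Run vehicle and the early point with and without bortezomib, which can itself immobilize ER and blur the comparison. Proteasome inhibition can also weaken one partner's binding while others come down well, so the ubiquitin and chaperone gains don't validate your negative. That may not happen with ER, but these arms will check it.

If the corepressor rises relative to ER, you have recruitment. If it stays flat even without bortezomib and despite good recovery of the pellet ER, indirect becomes the sensible working model, and I'd check whether the knockout changes ESR1 expression or fulvestrant-induced ER ubiquitination.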